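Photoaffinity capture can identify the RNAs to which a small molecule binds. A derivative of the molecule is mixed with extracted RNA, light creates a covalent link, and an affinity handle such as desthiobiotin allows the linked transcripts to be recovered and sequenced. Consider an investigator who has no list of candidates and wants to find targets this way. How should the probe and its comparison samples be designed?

Install the handle after crosslinking. A probe carrying desthiobiotin from the outset can recover substantial unrelated RNA, yet free ligand still displaces it from its target, so competition gives false reassurance. This is established for Ribocil probes of one tag-linker design at 10–100 µM in purified *E. coli* RNA, and should be checked in other systems. At 100 µM without rRNA depletion, sequencing can even miss the target, possibly through background or sparse reads.

Prepare a diazirine-alkyne probe and a matched compound lacking the ligand. At equal concentrations, allow each to bind 5–10 µg of refolded RNA in the dark for 30 minutes at 37 °C. Give 15 minutes of 365 nm light and ethanol-precipitate. React for one hour at 37 °C with desthiobiotin azide (0.1 mM), CuSO₄ (0.5 mM), THPTA (2.5 mM) and sodium ascorbate (5 mM). Reprecipitate and bind to streptavidin.

In the Ribocil system, the procedure as a whole raises RT-qPCR selectivity two- to threefold without eliminating background. Follow it in full, and judge every transcript against the ligand-free library.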